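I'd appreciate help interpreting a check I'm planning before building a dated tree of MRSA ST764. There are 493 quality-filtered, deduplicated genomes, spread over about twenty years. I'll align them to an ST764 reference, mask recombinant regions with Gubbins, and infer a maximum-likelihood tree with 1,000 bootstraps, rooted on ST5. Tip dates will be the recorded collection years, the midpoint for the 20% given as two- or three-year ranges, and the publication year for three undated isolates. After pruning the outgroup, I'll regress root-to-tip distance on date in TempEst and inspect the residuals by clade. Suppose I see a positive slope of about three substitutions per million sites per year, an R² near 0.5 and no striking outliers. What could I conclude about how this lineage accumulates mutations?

Your slope depends on which mutations survive the journey from bacterium to branch length. Strongly harmful changes mostly disappear before sampling, mapping leaves behind sequence absent from the reference, and Gubbins removes clustered changes likely to have been imported. What remains is mainly inherited point substitution in the core genome, which is what you want for dating. The distant ST5 branch helps place the root, but pruning keeps its length out of the regression.

The dates lose some information too, since midpoints could blur the relationship and flatten the slope. To matter, those errors would need to be a substantial fraction of the spread in sampling dates. Yours are at most about a year or so, in a fifth of a collection spanning twenty years. With reasonably spread sampling, I would roughly estimate the flattening at one percent or less. Publication years could be further out, but three tips among 493, none a striking outlier, will have little influence.

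Finally, each substitution on a deep branch is counted again in every descendant. A divergent clade sampled mostly in later years could therefore create a trend by itself. That would require strong separation of clades by date, with little rise within them, which your inspection by clade should reveal. Nothing you describe suggests it, although shared ancestry does mean that the regression's ordinary P value is not valid.

You could conclude that ST764 accumulates substitutions measurably and in a broadly clock-like way, at roughly eight per genome per year for about 2.8 million sites. That is a plausible rate for S. aureus and supports building the dated tree. An R² near 0.5 neither establishes nor rules out a single rate across branches, so compare strict and relaxed clocks in the dating analysis and take your final rate and interval from there.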